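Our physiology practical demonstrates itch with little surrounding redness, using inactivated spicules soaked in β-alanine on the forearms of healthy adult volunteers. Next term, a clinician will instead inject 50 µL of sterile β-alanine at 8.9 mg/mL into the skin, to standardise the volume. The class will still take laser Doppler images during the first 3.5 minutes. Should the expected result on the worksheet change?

1. Check the agent, because route matters for cowhage, whose injected extract flares over about ten times the area that its spicules dilate. This practical uses β-alanine, which gives no widespread flare by either route.
2. Inject as planned, since this dose keeps vasodilation local throughout your imaging window.
3. Retain routine vehicle and histamine controls to show the needle's effect and verify flare detection.
4. Record both sensations, as most volunteers itch mildly and many feel mild pain.
5. Leave the worksheet's prediction as itch without widespread flare.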